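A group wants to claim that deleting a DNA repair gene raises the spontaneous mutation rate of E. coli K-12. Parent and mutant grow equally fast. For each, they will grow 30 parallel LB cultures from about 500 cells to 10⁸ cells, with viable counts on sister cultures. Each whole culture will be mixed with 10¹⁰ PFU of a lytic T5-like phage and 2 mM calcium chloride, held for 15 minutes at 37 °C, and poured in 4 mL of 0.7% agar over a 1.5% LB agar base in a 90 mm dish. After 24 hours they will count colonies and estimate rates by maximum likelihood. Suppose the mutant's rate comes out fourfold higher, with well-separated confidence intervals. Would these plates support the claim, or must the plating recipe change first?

For the plates to mislead us, something other than mutation would have to give one strain more colonies. Could sensitive cells escape? We have about 100 phage per cell, with calcium and 15 minutes for adsorption, so very few should avoid infection. The calcium is diluted on pouring, but by then infection is under way, and the overlay still holds a large excess of phage. Soft agar at 0.7% over a firm base is conventional and lets resistant cells form countable colonies.

Could the phage load kill true mutants? Resistance to T5-like phages usually comes from losing the outer membrane receptor, so those cells do not adsorb it. Newly mutated cells can still carry old receptors and die, which lowers the estimated rate. However, with equal growth and the same selection, we have no reason to expect that lag to differ enough to create a fourfold ratio.

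Next we consider the cultures. Even at an assumed resistant frequency of one in a million, only one inoculum in 2,000 would carry a mutant. Plating whole cultures avoids sampling losses, sister counts give each strain its own denominator, and maximum likelihood across 30 cultures handles jackpots properly.

What we have not directly measured is that a colony represents heritable resistance in both strains. Restreaking on phage would test that, but it would matter chiefly if selection were leaky or the deletion helped sensitive cells survive. We have strong lytic selection and no evident route from lost DNA repair to temporary phage tolerance, whereas more mutation is just what lost repair should cause. That doubt gives us no reason to hold up the experiment.

We can be confident that a fourfold increase with well-separated intervals would support a higher spontaneous mutation rate, as measured by phage resistance. The group should keep the plating recipe as it is.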